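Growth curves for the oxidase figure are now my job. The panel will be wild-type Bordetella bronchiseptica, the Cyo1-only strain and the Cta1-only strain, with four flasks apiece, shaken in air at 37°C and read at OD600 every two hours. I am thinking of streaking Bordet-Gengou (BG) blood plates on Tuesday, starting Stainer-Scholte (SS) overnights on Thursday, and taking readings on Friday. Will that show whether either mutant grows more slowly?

Friday is too soon. Thursday gives the Cta1-only colonies just 48 hours, and they need to be allowed 72 or more. More seriously, even mature BG colonies of that strain can fail to grow in SS broth. My figure could show a severe defect in a mutant that, started from SS agar, runs at roughly wild-type speed.

Would the SS plate just be selecting a suppressor mutation? Most likely not. What is it doing, then? My guess is that it changes either the cells' gene expression or the number of live cells I pick up.

I will streak on Tuesday as intended, using BG with 6% defibrinated sheep blood, and restreak on SS agar on Friday at the earliest, keeping both plates at 37°C. Wild type and the Cyo1-only strain would manage without this, but a fair comparison needs the same history for all three. When colonies are ready, I will grow 18-hour starters in supplemented SS and set all twelve flasks to OD600 0.1.

I am moving the readings to the following week and pouring SS plates first.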